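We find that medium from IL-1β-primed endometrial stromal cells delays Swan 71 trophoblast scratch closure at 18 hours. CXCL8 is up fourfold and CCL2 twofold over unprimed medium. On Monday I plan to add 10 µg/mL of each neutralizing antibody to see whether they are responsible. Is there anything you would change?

Titrate to remove only the excess. Trophoblasts appear to need baseline CXCL8 and CCL2, so near-complete blockade could itself slow closure and conceal a rescue.

Run scratches with 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL of each antibody, alone and combined, in primed and unprimed media, with IgG-matched isotypes. Take the lowest dose that returns primed wells to about the unprimed isotype level without slowing unprimed wells. This explanation rests on limited evidence, so also test whether graded recombinant chemokines reproduce the delay in unprimed medium.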